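How can a real difference leave no trace in a sound assay? I have been reading about lipid rafts, where a protein's attachment is judged by whether detergent dissolves it. In the cold even weakly held protein resists, and at body temperature even firmly held protein dissolves. Strains separate at an intermediate temperature.

Bacterial sensor kinases raise a similar problem. A badly impaired mutant can retain enough activity to drive a cellular reporter fully, so an important residue gets dismissed until someone measures the purified enzyme's rate. Both tests ask so little that weak and strong pass alike.

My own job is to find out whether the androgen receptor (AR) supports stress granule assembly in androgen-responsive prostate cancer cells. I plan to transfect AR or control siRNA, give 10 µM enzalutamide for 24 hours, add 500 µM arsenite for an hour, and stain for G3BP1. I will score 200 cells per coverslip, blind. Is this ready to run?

Here too I would be trusting one very forceful condition, and a response pushed to its limit can conceal the loss of a helper. The arsenite is my cold extraction, and granule counts are my reporter. Both groups will look alike, probably because severe stress overrides AR's support, and I would wrongly dismiss AR.

So it isn't ready. Nor can I just seek a half-maximal dose in vehicle-treated cells, because enzalutamide lowers the threshold for assembly. With the drug, about 20 µM arsenite induces granules, although neither treatment does alone. I will start there, confirm that both single treatments stay at background, and compare the siRNAs under the combination. Knockdown only delays assembly, so I will fix at 30, 60 and 75 minutes, expecting a gap at the first two times that fades by the third. I will stay well below 100 µM, above which the gap is lost.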